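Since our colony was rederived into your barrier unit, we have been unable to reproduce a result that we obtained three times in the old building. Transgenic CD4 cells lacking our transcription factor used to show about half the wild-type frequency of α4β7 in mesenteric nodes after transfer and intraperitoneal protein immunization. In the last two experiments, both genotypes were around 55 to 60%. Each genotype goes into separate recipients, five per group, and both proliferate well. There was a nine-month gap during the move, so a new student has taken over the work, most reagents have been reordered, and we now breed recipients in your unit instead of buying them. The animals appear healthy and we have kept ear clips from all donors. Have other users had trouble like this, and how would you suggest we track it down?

Start by genotyping the ear clips, including donors from the successful experiments. If 55 to 60% matches your old wild-type value, the knockout now behaves like wild type, which suggests a breeding or identification error around rederivation. Test blind for both alleles, plus Cre if the line is conditional, and confirm loss of the protein in donor cells. If the line is wrong, rebuild from verified carriers or frozen stock.

If it is correct, look next at the handover. Have the student reanalyze old and new files together, then review the protocol with their predecessor, especially donor purification, cell number, harvest day, antigen and adjuvant. Stronger stimulation or different endotoxin contamination could mask a partial defect. Larger transfers can also transiently raise the α4β7+ fraction around day 3, at least with OT-II cells and ovalbumin plus poly(I:C), so if cell number has changed, retest both genotypes at the original number and harvest day.

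Recipients come third. I can't say whether other users here have been affected without checking, but immune phenotypes are well known to shift after rederivation, and both your recipients' microbiota and their substrain may have changed. Transfer verified donors into unit-bred mice and newly purchased mice from your original supplier, five each. If congenic markers allow, mix both genotypes 1:1 in every recipient to remove variation between hosts.

If the difference returns only in purchased mice, use those while testing microbiota by cohousing. If it returns in neither, try any surviving old reagents and a lower antigen dose, and we can compare the two buildings' health reports for organisms your donors have lost.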